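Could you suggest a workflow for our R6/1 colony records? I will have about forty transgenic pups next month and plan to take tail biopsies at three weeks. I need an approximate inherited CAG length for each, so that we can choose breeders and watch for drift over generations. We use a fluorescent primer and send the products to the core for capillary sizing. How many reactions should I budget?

Most colony managers would start with one PCR per pup, and that is the right choice here.

You would need more preparation for tissue such as adult striatum, where somatic expansion spreads the trace into several overlapping peaks. Those peaks move and change height somewhat between reactions, so their scatter should be measured before anyone lists them mouse by mouse. Your samples are tails taken at three weeks. Each will give a single narrow cluster, with the usual stutter and no expanded subpeaks to measure.

1. Extract all the biopsies by the same procedure, and use similar amounts of DNA.
2. Amplify each once, alongside a water blank and a reference DNA of known repeat length.
3. Have the core include a size standard in every sample.
4. Take the tallest peak in each cluster and convert its size to an approximate repeat count against the reference.
5. Repeat any reaction that fails or is unreadable.

Budget forty reactions plus controls and a few spares, and choose your breeders from those values.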